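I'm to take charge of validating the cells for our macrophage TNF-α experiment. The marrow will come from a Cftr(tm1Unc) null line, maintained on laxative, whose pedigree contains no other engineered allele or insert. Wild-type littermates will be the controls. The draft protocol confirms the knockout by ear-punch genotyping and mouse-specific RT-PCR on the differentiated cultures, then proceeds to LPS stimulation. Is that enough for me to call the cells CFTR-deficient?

Keep the protocol as drafted, because genotyping and mouse-specific RT-PCR are suitable confirmation for these mice.

The case in which I'd distrust that pair is the gut-corrected strain, which has the same knockout allele plus FABP-hCFTR. Its marrow-derived macrophages express the human transgene, so they pass both tests while containing CFTR. Our line has never carried a rescue construct and gets by on laxative. There is no human CFTR for the cells to express, and a search for it would add nothing.

Here is my order of work.

1. I'll genotype the pups and select homozygous nulls and wild-type littermates. Nulls often die early from intestinal obstruction, so I'll schedule a modest first round around the animals available.

2. I'll keep both genotypes on the same diet and laxative, then harvest and differentiate their marrow in parallel, with each donor cultured separately.

3. I'll take RNA from a portion of every mature culture, treat it with DNase and make cDNA, setting up a matching tube without reverse transcriptase.

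4. I'll run our mouse Cftr assay over the disrupted part of the transcript, along with a housekeeping gene. I need the normal Cftr product in wild type and its absence in the nulls. The housekeeping product should appear in both, and the tubes without enzyme should be empty.

5. I'll plate equal numbers of the remaining cells, give them LPS or vehicle, and collect all supernatants at the same time for the TNF-α ELISA.

6. I'll average replicate wells within each mouse and report the genotype difference with its confidence interval. I won't use the cytokine result to judge whether the knockout is real, since steps 1 and 4 settle that.

Once those two checks pass, I'll describe the macrophages as CFTR-deficient and get on with the comparison.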